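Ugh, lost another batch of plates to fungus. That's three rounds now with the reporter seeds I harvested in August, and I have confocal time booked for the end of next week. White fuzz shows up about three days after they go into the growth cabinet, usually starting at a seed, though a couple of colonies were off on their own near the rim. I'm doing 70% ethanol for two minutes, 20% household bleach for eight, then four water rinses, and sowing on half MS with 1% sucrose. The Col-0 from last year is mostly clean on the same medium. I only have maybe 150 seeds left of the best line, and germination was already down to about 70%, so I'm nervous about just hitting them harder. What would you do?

The August seeds are almost certainly carrying the fungus, since it starts at seeds and your Col-0 is mostly clean. The rim colonies suggest a smaller handling problem. I wouldn't use stronger bleach. I'd improve wetting and separate the seeds so one bad one can't ruin a batch.

1. Today, take about 40 seeds and keep the rest dry. Pick out chaff and shrivelled seeds, which shelter fungus.
2. Soak them in sterile water with 0.05% Tween 20 for an hour, so spores hydrate and clumps separate. Cut the ethanol to 30 to 60 seconds, then give eight minutes in 20% bleach from a fresh bottle, with the same Tween and constant mixing. Rinse five times.
3. Sow on half MS without sucrose, which slows fungus and is usually fine for young roots, provided your reporter isn't sugar responsive. Use five or so well-spaced seeds per plate, or one per well.
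4. Use fresh rinse water and tips in a cleaned hood, dry off condensation and seal with micropore tape. Wipe down the cabinet, and include an unsown plate and a Col-0 plate. Fungus on the blank points to the medium, handling or cabinet.
5. Stratify for two days, then grow vertically for five, which should fit your booking if you start now. Check daily and move clean seedlings off any affected plate, opening it away from your clean work.

If you can, sow another 20 seeds a day or two later on medium with 0.1% Plant Preservative Mixture as insurance. It can slow roots, so treat controls alike. Chlorine gas is another option, but try it on a less precious August line first, as it can also reduce germination and won't reach fungus inside the seed.

Most importantly, put 10 to 15 unsterilized seeds straight on soil now to renew the line. Keep the siliques dry when watering, and dry the harvest for two weeks before storing it with silica gel.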